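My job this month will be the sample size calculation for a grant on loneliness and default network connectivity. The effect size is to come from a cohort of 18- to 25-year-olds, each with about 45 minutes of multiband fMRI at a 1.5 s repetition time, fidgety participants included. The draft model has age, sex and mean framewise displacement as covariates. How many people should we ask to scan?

My answer depends on the loneliness coefficient, so I need to know how sturdy it is. In cohorts like this, motion magnitude covers only about half the variance in framewise displacement (FD) features. The draft overlooks spikiness, frequency content and autocorrelation.

Per run, I'll compute FD's mean, median, SD, skewness, log maximum, gamma shape and log scale, and three wfbmesti Hurst estimates. Maximal overlap wavelets will give me the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. I'll average over runs, standardize and keep about five principal components.

Do those track loneliness, or predict connectivity beyond mean FD? Does the coefficient survive adding them? That matters financially, because halving a small effect roughly quadruples the required sample.

I can't call the adjusted figure truer, since its advantage is unproven and it may discard real loneliness variance. I'll show both calculations and budget for the larger sample.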